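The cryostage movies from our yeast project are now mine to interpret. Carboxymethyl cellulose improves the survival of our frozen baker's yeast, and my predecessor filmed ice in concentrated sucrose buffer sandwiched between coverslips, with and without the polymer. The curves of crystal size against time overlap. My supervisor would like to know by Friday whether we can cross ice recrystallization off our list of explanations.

Curves like these arise as large crystals grow at the expense of small ones, at a rate that depends on the mixture around them. Our storage tubes contain yeast, but these sandwiches didn't. A polymer that is inactive alone can inhibit growth with cells present, and a cell-free movie would miss that just as a cell-free splat would.

I'll film buffer, polymer, washed yeast, and polymer plus yeast, using the protective dose and matched cell densities at and around our freezing density. Each gets sucrose to 60% by weight. I'll rapidly freeze 6 μL between slides and photograph every two minutes for 50 minutes at −8 °C, in three independent replicates.

At matched times, I'll average the ten largest crystals per field to get G. If G(polymer + yeast)/G(yeast) falls clearly below both one and G(polymer)/G(buffer), inhibition depends on the cells and may contribute to survival.

Support for this effect is thin and comes from red cells, so yeast needs its own check. Until I've done it, the mechanism stays on our list.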